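Removing one component can disable others that lean on it, making its own job look bigger than it is. Today's reading gave me an example. Immunologists deplete Sec22b to interrupt delivery from the endoplasmic reticulum, then measure antigen presentation. Yet endosomes carrying IRAP, an enzyme that presentation also needs, can nearly vanish, possibly through misrouting. Routine organelle markers miss this, so the intended route may get undue credit.

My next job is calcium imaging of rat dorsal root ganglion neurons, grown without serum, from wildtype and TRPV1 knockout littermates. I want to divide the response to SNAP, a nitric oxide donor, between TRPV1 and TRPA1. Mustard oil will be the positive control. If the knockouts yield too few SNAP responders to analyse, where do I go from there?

I too am removing a protein long before measuring, which gives anything dependent on it time to fail. TRPA1 could be my IRAP, and mustard oil my falsely reassuring marker. I might conclude that TRPV1 carries nearly everything.

Mouse neurons lacking TRPV1 can lose almost all their slow, TRPA1-mediated SNAP responses and still answer mustard oil, although short TRPV1 blockade mostly preserves those responses. Support for this is limited, and other labs find that lidocaine and hemin still excite many knockout cells, so I must test it in rats.

Imaging more cells might just collect background. Instead, I'll compare knockouts with wildtype cells given the TRPV1 antagonist BCTC, at 1 µM from three minutes before SNAP, recording response size and frequency. If blockade spares what deletion removes, I'll pretreat knockouts with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Any recovered TRPA1 response should disappear under a TRPA1 antagonist.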